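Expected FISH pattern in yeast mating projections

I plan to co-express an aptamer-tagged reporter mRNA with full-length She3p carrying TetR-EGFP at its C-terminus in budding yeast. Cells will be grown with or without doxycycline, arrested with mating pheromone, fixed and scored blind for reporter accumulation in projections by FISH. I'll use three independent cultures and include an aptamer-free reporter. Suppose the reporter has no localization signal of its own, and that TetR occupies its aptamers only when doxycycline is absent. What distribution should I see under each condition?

Without doxycycline, you should see the aptamer-tagged reporter concentrated in the mating projection, usually as a spot or cap near the tip that overlaps the EGFP signal. With doxycycline, it should be dispersed through the cytoplasm, while the She3p fusion still accumulates in the projection. The aptamer-free reporter should be dispersed under both conditions.

She3p is the adaptor for the myosin Myo4p, which moves along actin cables towards sites of polarized growth. In pheromone-arrested cells, those cables lead to the projection tip. When TetR occupies the aptamers, the reporter is attached to this motor complex and is carried with it. Doxycycline breaks the link to the RNA while leaving the motor running, and a reporter with no localization signal then has nothing to concentrate it.

One might wonder whether a TetR-EGFP unit of roughly 50 kDa would disable She3p. To change the outcome, it would have to stop She3p from folding or engaging Myo4p. Myo4p binds the N-terminal coiled-coil region, at the opposite end of the protein from your tag, and you have kept the full-length sequence. The C-terminal part, nearer the tag, binds She2p and natural cargo RNAs. Even if that interaction were somewhat hindered, your reporter is attached directly through TetR, bypassing the usual cargo recognition step. The fusion should therefore transport it, and the EGFP signal in the same cells will show the protein arriving at the tip.

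Expect a clear enrichment with some RNA remaining in the cell body, since transcripts are continually being made and not all will be bound. Cells will also vary with expression level and projection length. In your blind scores, the fraction of projections with accumulated RNA should be clearly higher for the tagged reporter without doxycycline in each culture, and should fall to about the aptamer-free level when doxycycline is present.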